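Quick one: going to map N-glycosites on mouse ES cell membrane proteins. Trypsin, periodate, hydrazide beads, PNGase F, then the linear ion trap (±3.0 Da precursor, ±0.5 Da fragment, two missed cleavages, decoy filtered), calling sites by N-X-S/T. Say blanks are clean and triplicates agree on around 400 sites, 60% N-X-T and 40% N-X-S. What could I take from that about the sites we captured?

You'd have a reproducible set of about 400 sites that carry glycan at least some of the time, with N-X-T outnumbering N-X-S about 1.5 to 1. That fits oligosaccharyltransferase's preference for threonine, though it doesn't measure occupancy at each site.

Hydrazide capture, PNGase F release and clean blanks together support glycosylation. Your precursor window won't distinguish the 0.98 Da Asn-to-Asp shift, so could peptides with two sequons be misassigned? A few could, but most tryptic glycopeptides contain just one, and fragments at ±0.5 Da can often settle the rest. Erasing a 240 to 160 split would take a net 40 errors in one direction, so the threonine majority stands.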